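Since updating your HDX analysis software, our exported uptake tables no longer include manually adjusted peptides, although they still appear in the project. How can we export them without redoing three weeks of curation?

If the adjustments still show in the project, your curation is probably intact and the export is filtering it out. I'm not connected to the vendor and don't know your package or version, so the option names may differ.

First copy the whole project and any pre-update backups. Work on the copy and avoid reprocessing, which can overwrite manual edits.

1. Compare a missing peptide with one that exports. The update may have changed its status or confidence flag. Clear the export filters, include modified peptides, or accept them in bulk.
2. Make a small edit to one missing peptide, save and export. If it appears, the older edits probably migrated incompletely, so ask the vendor for a batch repair that preserves them.
3. Try the replicate-level or full results export, or copy directly from the results grid. Centroid masses with undeuterated references are enough to rebuild uptake tables.
4. If those fail, export a pre-update backup using the previous version, ideally on another computer. The older version may not open a project saved by the new one.

Check several recovered values against the curated plots, since an export could contain the original automatic assignments. If you're still stuck, send support both version numbers, old and new exports, and one example peptide, and ask them to extract the stored edits.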